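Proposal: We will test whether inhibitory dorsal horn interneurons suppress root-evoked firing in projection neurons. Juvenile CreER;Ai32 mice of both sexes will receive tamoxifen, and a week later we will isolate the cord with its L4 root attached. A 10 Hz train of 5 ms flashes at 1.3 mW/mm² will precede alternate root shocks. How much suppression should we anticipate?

Review: This design treats a freshly activated gene as a finished tool. Protein levels lag behind activation, and an intervention that is too weak to engage its target looks like one that has no effect. Here the flashes will likely leave the interneurons below threshold, so I anticipate little suppression, even if these cells normally gate the pathway powerfully.

Time since tamoxifen limits whether Ai32 can fire a cell. In one dorsal horn line, photocurrent is only around 10 pA at a week and becomes useful at about three, probably as opsin accumulates. Please allow at least three weeks.

Then justify the train by measuring spike probability at 0.1, 2 and 10 Hz with your own light. Even with constitutive expression, some populations fail at 2 Hz while others follow 10 Hz. Test suppression only at a rate yours follow.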